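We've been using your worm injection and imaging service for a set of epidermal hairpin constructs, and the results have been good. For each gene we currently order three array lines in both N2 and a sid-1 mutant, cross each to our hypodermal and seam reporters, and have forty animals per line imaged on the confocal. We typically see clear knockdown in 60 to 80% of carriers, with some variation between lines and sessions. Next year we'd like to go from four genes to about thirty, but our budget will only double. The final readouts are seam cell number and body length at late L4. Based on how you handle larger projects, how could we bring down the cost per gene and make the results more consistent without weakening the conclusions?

The best saving is to screen all thirty genes with a lean design and reserve full validation for hits. You need to reach roughly a quarter of your current cost per gene, so cheaper imaging alone is unlikely to be enough.

Build one N2 strain carrying both reporters in different colors and inject directly into it, eliminating the crosses. You can probably drop the routine sid-1 set, since a hairpin driven by the hypodermis-specific dpy-7syn1 can silence hyp7 without visibly affecting the seam, even with RNAi transport intact. Spread varies between setups, so first compare your existing N2 and sid-1 results and test each driver and dose with a GFP hairpin against GFP in both tissues. Keep sid-1 for drivers that dim the neighbor and hits where modest spread would change the conclusion.

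Seam counts and length need only widefield images, so score both in the same animals and save the confocal for follow-up. Two lines of 25 to 30 animals would cut imaging from 480 animals per gene to about 60, though your existing data should be resampled to check which effects you would miss.

For consistency, fix the injection mix and temperature, stage by vulval morphology, and score blind. Include shared negative and positive control hairpins in every session, and treat lines as the replicates.

Confirm hits with a third line and a non-overlapping hairpin, and retest when lines disagree. Single-copy insertions reduce mosaicism but cost more and may weaken knockdown, so keep them for key genes. Feeding RNAi in an epidermis-restricted strain is a cheaper first pass if arrays still exceed the budget.

Pilot the design on your four completed genes, then request a batch quote, holding back about a quarter of the budget for confirmation.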